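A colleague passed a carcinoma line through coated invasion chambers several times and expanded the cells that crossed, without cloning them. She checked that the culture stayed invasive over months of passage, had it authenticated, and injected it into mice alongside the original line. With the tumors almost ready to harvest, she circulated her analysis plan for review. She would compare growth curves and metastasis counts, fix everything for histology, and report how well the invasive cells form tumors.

The plan cannot identify which cells formed the tumors. An enriched culture can stay invasive for months, and pass authentication, while retaining many parental-like cells. The mouse selects again, and those cells may produce nearly every lesion.

Before harvesting, she should find a heritable marker by comparing both cultures for DNA content and copy number. Distinct peaks should be sorted and profiled separately, since bulk profiles blur mixtures. She should then measure the marked population's share in cells saved from the injected batch, because another passage may have different proportions.

Above all, she should leave part of every tumor and metastasis unfixed, measure the same share among human tumor nuclei, and compare it with the inoculum. A second marker, such as a population-specific amplification, should confirm ancestry because ploidy can change.

She can credit growth only to the populations she recovers. Depletion would show a disadvantage in this mixture and host, leaving open whether purified cells could form tumors. Without composition data, she should report that the mixed line formed tumors and the responsible cells are unknown.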